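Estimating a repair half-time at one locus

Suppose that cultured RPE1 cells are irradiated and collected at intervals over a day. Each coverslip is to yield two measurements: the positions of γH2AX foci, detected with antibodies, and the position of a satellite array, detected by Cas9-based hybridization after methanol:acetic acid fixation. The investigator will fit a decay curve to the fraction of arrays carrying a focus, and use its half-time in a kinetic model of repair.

Fix in cold methanol, complete both primary and fluorescent secondary staining, and only then apply methanol:acetic acid and hybridize. Acid applied first extracts histones and nearly erases the signal from mild damage, so late samples would look repaired and the half-time could be too short. A finished stain withstands acid without any crosslinker. Focus counts hold roughly steady, although contrast and measured overlap can decline, so process every time point alike. Because laboratories report mixed outcomes, confirm that a fully processed late sample matches its methanol-only counterpart in counts before fitting.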